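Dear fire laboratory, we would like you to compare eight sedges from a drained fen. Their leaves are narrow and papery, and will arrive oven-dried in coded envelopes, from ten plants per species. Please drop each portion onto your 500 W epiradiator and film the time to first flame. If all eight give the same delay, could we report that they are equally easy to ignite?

Dear colleagues, that depends on what the shared delay is. You propose to time a response in material that needs very little heat, while supplying heat very fast. When a stimulus drives every sample to respond within the time needed to start the test, quick and slow samples receive the same score. Their agreement then describes the limit of the method.

Your papery leaves would be touching the heater, so we suspect that they would flame as they landed. Real differences would shrink towards zero, and you might call the sedges equivalent when one resists ignition much longer than another.

Fine grass leaves can ignite instantly on a 500 W disc. They give delays of about 1–4 s once the heating is reduced by holding them on mesh 1 cm above it, at 370–400 °C. We can't promise those times for sedges, so please send spare material of your thinnest and thickest species.

We will try the thinnest on the disc first. If it lights on arrival, we will fit 2-mm wire mesh at that height, check its temperature with a thermocouple, and test 0.2 g portions cut to 2 cm. We will adjust the height until the fastest delay clearly exceeds placement time and the slowest sample still flames, then hold it there for all eight.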